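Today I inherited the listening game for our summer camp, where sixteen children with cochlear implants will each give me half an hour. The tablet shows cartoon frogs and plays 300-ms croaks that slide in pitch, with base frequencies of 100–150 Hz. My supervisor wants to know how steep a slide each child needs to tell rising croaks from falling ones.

Ordinarily I would play one croak and ask which way it went, but children partly answer by height, even with pitch randomized, so steep falls starting high get called "up". I will use three frogs sharing exactly one pitch range per trial. The first croaks, the other two give a copy and a reversal in random order, and the child picks the one that changed. Anticipating thresholds around 2.5 octaves/s and imperfect plateaus, I will include rates up to 11, allow generous lapses and read threshold low, near 65% correct.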